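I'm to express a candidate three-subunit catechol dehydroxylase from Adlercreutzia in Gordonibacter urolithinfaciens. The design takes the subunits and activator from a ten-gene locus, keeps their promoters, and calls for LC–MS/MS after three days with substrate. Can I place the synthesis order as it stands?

I'd be choosing four genes by their labels and trusting another species to cover for six. Enzymes can depend on neighbours whose names reveal nothing, probably for assembly or electron delivery, and a host's equivalents needn't fit. If that applies here, I'll see no product and discard a good candidate.

For Adlercreutzia this is only a suspicion. But Eggerthella's dopamine dehydroxylase needs five accessory genes, dadhD–H, in this host, including a helicase-domain gene and a hypothetical one, while managing without its predicted anchor. I would have guessed all three wrong.

So I'll change the order to cover every neighbouring gene that the substrate induces. Lacking expression data, I'll take all ten and check the boundaries against related clusters. If that construct gives product, I can test the short version beside it, and delete genes singly to learn which ones matter.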